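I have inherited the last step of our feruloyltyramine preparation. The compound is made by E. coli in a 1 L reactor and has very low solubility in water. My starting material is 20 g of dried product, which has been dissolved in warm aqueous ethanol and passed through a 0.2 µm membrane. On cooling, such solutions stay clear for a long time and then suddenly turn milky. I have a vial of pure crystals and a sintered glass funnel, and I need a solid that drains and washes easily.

My instinct is to seed, but I remember a warning attached to this compound. When it precipitates in a live culture and is collected on a coarse filter that passes the cells, seeding can make the broth clog the filter without raising the titer. The evidence is limited, but there I would let it nucleate by itself and filter fresh.

My material, however, has been isolated, redissolved and membrane-filtered. There are no cells making new product and no broth to pass through the cake. This is an ordinary cooling crystallization, and the sudden milkiness suggests the burst of nucleation that seeding is meant to prevent. I will seed as usual.

1. I will warm and cool a small portion, noting where it clears and where it clouds. The gap gives me my working range.
2. I will warm the main batch until it is fully clear, then cool it to a few degrees below the clearing temperature, staying above the cloud point.
3. I will add about 1% of the expected crystal mass, roughly 0.2 g, slurried in a little saturated solution. If the seeds dissolve, I will cool slightly further and add more.
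4. I will hold that temperature for about an hour, stirring just enough to keep the crystals suspended.
5. I will cool at about 5–10 °C per hour, so that growth keeps pace with the falling solubility, and hold for another hour once cold.
6. I will vacuum-filter, wash with a little cold solvent of the same composition, and dry to constant mass.
7. I will record the drainage time, assay the mother liquor for losses, and check purity against a weighed standard.

If the batch still turns milky all at once, I will rewarm it, seed again and cool more slowly.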